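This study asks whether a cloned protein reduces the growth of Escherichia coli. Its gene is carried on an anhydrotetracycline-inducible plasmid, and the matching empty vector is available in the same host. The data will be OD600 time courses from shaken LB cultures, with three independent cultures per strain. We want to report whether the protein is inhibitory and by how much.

**Eligible cultures.** The analysis will use cultures grown without inducer from OD600 0.05 to 0.5, then divided between 0.2 µg/mL anhydrotetracycline and solvent. Induction at inoculation is excluded because it can impair cells carrying the vector alone, while sparing plasmid-free cells. That would inflate a simple induced-versus-uninduced difference and could conceal true inhibition in a comparison with the vector.

**Outcome.** Density will be recorded within the photometer's linear range at the split and half-hourly for four hours. Because exponential growth ends soon after induction, the outcome is D = log2(two-hour OD / OD at the split).

**Primary contrast.** Each culture contributes one value, ΔD = D(induced) − D(uninduced). We will report the construct's mean minus the vector's mean, with a confidence interval. A negative contrast indicates inhibition.

**Validity.** This timing has limited support across hosts, so treated and untreated vector curves must coincide. Otherwise, we will repeat with later induction or a reduced dose and verify expression. Microscopy will check for filamentation. A null result will not exclude weak or delayed effects.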